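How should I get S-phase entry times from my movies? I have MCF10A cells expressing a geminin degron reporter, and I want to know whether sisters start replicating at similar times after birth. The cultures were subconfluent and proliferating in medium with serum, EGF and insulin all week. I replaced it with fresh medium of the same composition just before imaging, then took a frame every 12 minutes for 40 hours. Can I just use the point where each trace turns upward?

Yes, you can. That upturn marks inactivation of APC/C-Cdh1, which roughly coincides with the start of replication in cycling cells.

The case that needs more care is the first cycle after release from mitogen starvation. There, MCF10A cells begin detectable EdU incorporation about an hour after the reporter starts rising, so the upturn calls entry early. Your cells had serum and growth factors all week and were already proliferating. The medium change before imaging was an ordinary feed, so the standard analysis applies.

1. Track each mother through division, record the time of anaphase, and give both daughters a shared pair label.
2. Extract each daughter's background-subtracted nuclear reporter intensity. Look through the tracks for swapped identities, since sisters often stay close together.
3. Select a window covering the low G1 signal and the beginning of the sustained rise. Fit F(t) = a + b·t + c·max(0, t − t0). Here a and b describe the baseline, c is the added slope, and t0 is onset.
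4. Overlay the fits on a sample of traces to confirm that t0 sits at the bend. Use the same fitting rules for every cell, because different detectors place onset at different times.
5. Calculate each daughter's time to S-phase entry as t0 minus anaphase time, with nothing added. Keep a record of daughters that leave the field or have not turned upward by the last frame, because dropping them silently favors short G1 phases.
6. Plot each cell's time against its sister's, and summarize the absolute differences within pairs. Compare these with differences between unrelated cells born at about the same time.

In your methods, say that S-phase entry was estimated from geminin reporter onset in continuously cycling cells. Avoid interpreting differences of a single frame, since both the sampling and the fit limit your precision.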